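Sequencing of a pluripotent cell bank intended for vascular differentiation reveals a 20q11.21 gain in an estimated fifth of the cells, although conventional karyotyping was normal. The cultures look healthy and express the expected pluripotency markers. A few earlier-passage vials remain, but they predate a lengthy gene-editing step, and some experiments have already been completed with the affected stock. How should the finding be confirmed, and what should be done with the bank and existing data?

Quarantine the bank and plan to replace it, most likely by subcloning the edited line. This is a common culture-acquired gain, usually too small for karyotyping to detect. The extra BCL2L1 gives a survival advantage, so affected cells look healthy and tend to take over.

Confirm it on a fresh thaw by interphase FISH with a BCL2L1 region probe and a 20p control, scoring at least 200 nuclei alongside a normal line. Droplet digital PCR is a quicker alternative, but one extra copy in 20% of cells gives only 2.2 copies on average, so it needs replicates and diploid controls. Ordinary qPCR is unreliable at that level, and SNP arrays are near their limit. Test a pre-editing vial and any archived DNA too, to date the gain.

If the estimate holds, most cells still carry the edit without the gain. Subclone from the earliest edited stock, pick 20 to 30 clones and screen by droplet digital PCR, expecting more than a fifth to be affected because the variant survives cloning better. Keep two or three normal clones, and recheck the edit, genome-wide copy number, pluripotency and vascular differentiation, ideally with TP53 sequencing. Make master and working banks, then retest every five to ten passages and avoid overgrowth. Re-edit from a verified early vial only if no clean clones emerge, or if clinical use requires it.

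Keep the existing data, but map each experiment to its passage and test leftover material, since the variant fraction may have differed. The gain can alter apoptosis and TGF-beta signaling, so survival, growth, differentiation efficiency and network assays deserve most scrutiny. Comparisons of edited cells with the parental line are especially vulnerable, because the gain could masquerade as an effect of the edit. Treatment comparisons within one batch are safer. Repeat the central experiments in clean clones, disclose the finding in publications, and tell anyone who received the cells.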